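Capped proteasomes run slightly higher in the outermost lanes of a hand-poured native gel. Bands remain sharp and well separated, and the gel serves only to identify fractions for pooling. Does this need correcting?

No. If the bands are sharp and you can tell doubly capped, singly capped and free core particles apart, the gel is doing its job, and you can go ahead and pool.

Slightly slower migration in the outside lanes is a common edge effect, usually because the edges run cooler than the middle. Judge those lanes by their band pattern and by following each band across from its neighbors, rather than by absolute height.

If you ever want a straighter gel for a figure, run it cold at a lower voltage and fill the outermost lanes with sample buffer.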